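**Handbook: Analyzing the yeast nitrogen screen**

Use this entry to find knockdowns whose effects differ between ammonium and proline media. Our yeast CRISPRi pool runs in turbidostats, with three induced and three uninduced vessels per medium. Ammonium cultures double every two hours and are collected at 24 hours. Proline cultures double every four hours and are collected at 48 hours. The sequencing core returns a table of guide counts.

1. Calculate generations first, because unequal numbers can distort fold changes in ways that division does not fix. Here, 24/2 and 48/4 both give twelve, so no generation correction is needed.
2. Remove guides with sparse uninduced counts, because their ratios are unreliable.
3. Run DESeq2 on the raw counts with `~ medium * induction`, because the interaction captures medium-dependent knockdown effects.
4. Apply `lfcThreshold=1` and adjusted P below 0.05 to exclude trivial differences.
5. Retest important strains separately, because pooled scores measure only relative fitness.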